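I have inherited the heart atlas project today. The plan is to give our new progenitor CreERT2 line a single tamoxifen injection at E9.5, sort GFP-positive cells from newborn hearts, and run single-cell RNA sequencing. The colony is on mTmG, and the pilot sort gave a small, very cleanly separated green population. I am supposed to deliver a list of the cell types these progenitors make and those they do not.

I should compare mTmG with a second reporter before paying for any libraries. The sequencer sees only what I sort, and I can sort only descendants of cells that recombined. My clean gate shows brightness, yet another Rosa26 reporter might label over ten times as many cells. Deeper sequencing cannot recover a lineage that was never marked.

I will cross driver heterozygotes to R26R-EYFP/mTmG mice and record labeled cells as a fraction of live heart cells. I need a ratio between reporters within each of several litters. EYFP is a reasonable candidate, but evidence for its advantage is narrow, and our driver could behave differently.

Then I will sequence both sorted populations and compare each cell type's share of labeled cells, building the atlas on the more efficient reporter. Any extra fate needs independent markers in thick sections, a tamoxifen-free control, and a check of driver expression at E9.5.

My second list will be headed "not detected," since even the better reporter will miss cells.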